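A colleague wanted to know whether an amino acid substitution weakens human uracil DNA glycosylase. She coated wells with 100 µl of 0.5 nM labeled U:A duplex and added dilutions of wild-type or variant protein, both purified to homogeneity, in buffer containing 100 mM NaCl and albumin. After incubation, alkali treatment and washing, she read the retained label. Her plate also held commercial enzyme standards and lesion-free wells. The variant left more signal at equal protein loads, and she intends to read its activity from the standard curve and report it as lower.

Her approach is sound. Weak cleavage in these wells can mislead when the sample is crude nuclear extract, especially above roughly 0.5 µg per well, because other proteins probably cover the small amount of DNA. Such samples need competitor DNA. Both of her proteins are purified to homogeneity, so those other DNA-binding proteins are absent. She can keep her buffer and finish the analysis as usual.

1. Check that the lesion-free wells kept their signal, which shows that loss of label depends on uracil.

2. Fit the retained signal of the standards to y = A·exp(−Bx) + C. Here x is enzyme activity, A is the removable signal, B describes how quickly signal falls with activity, and C is the signal left after complete cleavage.

3. Convert each sample reading using x = −ln[(y − C)/A]/B. Comparing raw signal losses would distort the difference, since the response flattens as substrate is used up.

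4. Set aside readings near the plateau at C, where a small error in signal becomes a large error in activity.

5. Plot calculated activity against protein amount for each enzyme, and keep the range in which the two are proportional. If the variant barely changes the signal, repeat it at higher amounts.

6. Take each slope as the specific activity. Report the ratio of variant to wild type, with its uncertainty across replicates.

7. Repeat with independently purified batches before attributing the difference to the substitution, since any one batch may contain some inactive protein.

If the variant consistently gives the smaller slope, she can conclude that it removes uracil from U:A pairs more slowly under these conditions.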